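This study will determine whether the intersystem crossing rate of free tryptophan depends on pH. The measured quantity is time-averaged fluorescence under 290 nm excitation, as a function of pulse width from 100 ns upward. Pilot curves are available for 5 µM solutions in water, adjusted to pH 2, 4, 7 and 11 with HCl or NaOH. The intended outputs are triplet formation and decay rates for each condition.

Rates will be estimated only from new samples containing 40 mM HEPES. Near pH 2, unbuffered tryptophan gains fluorescence over about 0.5–10 µs, offsetting the triplet relaxation. Fitting the pilot curves could thus falsely suggest that acid suppresses triplet formation. The gain is attributed to slow, light-induced changes in protonation. HEPES makes it negligible even well beyond its conventional range, apparently by accelerating proton exchange. All pH conditions will contain buffer, since smaller distortions of uncertain origin also occur in unbuffered intermediate and alkaline solutions.

1. Each 100 mL sample will contain 0.953 g HEPES and 5 µM tryptophan. Its pH will be set before final dilution.

2. Before any rates are fitted, we will compare 0, 5, 10, 20, 30 and 40 mM HEPES at pH 2 and maximum irradiance. Acceptance requires both loss of the rise and matching shapes at the highest concentrations. A steadily falling curve alone does not exclude residual distortion.

3. Curves will be acquired at 5, 20, 45 and 90 kW/cm² with a 1% duty cycle. Deoxygenated aliquots will provide larger triplet amplitudes.

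4. A global fit at each pH will include a triplet, a radical with 60–100 µs relaxation, and one slower dark state. The triplet amplitude will be b/(b + kt) and its relaxation rate b + kt, where kt is its decay rate. Below saturation, the intersystem crossing rate follows from kisc = b/(σΦ·τ), with excitation rate σΦ and fluorescence lifetime τ.

5. Lifetimes will be specific to each pH, because applying 3 ns in acid understates kisc by up to a factor of three.

6. Neutral results will be checked against approximate expectations of 28 µs⁻¹ for kisc and 0.74 µs⁻¹ for kt, or 0.09 µs⁻¹ without oxygen. These values lack independent determination in acid and will not be imposed there. The protonated triplet, lasting about 26 ns, lies below our time resolution.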